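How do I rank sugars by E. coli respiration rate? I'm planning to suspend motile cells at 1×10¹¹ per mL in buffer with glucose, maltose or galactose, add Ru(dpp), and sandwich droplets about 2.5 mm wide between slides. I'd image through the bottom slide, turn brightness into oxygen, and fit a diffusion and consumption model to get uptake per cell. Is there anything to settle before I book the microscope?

The usual approach is to convert and fit the entire droplet, but here that feeds the model oxygen that does not exist. Respiration exhausts the supply before it reaches the middle, where cells stop swimming and concentrate. The dye signal falls in that core, and the conversion interprets the fall as extra oxygen. Sugars that support different uptake rates can give different core sizes, so the error need not cancel in your ranking.

1. Estimate the penetration length, L = √(D·c_sat/(k·n)). D is oxygen diffusivity, c_sat is saturation in molecules/mL, n is cells/mL and k is uptake per cell. Using 4×10⁴ molecules per second for buffer and 3×10⁵ for rich medium as guides gives roughly 270 and 100 µm. Your radius far exceeds both, so expect cores.

2. Take a bright-field picture alongside every fluorescence picture.

3. Outline the dense, nonswimming region in every pair and mask it. This matters most. Some cores last while others shrink away, so one fixed outline won't do. Report the masked area as inferred anoxic.

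4. Convert the motile shell using c = (I₀/I − 1)/K, with I₀ the anoxic intensity and K the quenching constant from your standards. Confirm that oxygen falls to around zero at the mask. If it turns upward on the way in, revisit the outline.

5. Before using any core value, prepare two sealed, fully deoxygenated dye samples between your own slides. Leave one cell-free and let cells settle in the other at core-like density. Both must convert to zero. A correction based on well-mixed standards or transmitted light might serve as well as masking, but it must pass this same test.

6. Fit uptake to the shell profiles, matching starting density and time after loading across sugars.

Book both imaging channels, and rank your three sugars from the shell fits.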